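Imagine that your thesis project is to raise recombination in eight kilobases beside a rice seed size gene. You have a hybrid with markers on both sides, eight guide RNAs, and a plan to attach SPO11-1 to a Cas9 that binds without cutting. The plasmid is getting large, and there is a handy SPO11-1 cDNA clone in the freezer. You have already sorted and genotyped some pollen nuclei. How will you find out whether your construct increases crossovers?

Leave that clone in the freezer. In rice, the genomic fusion can restore fertility where the cDNA fusion, driven by the same promoter, does not. Perhaps splice variants matter, or perhaps the introns help expression. We don't know, but keep them.

Your first experiment is a rescue. Transform callus from the seeds of a spo11-1 heterozygote, pick out homozygous mutant regenerants, and compare their seed set with that of mutants given only dCas9. Why mutants? Because a wild-type plant sets seed even if your protein is useless. Look for intact fusion in anthers too, since SPO11-1 that has broken free could do the rescuing.

Second, make plenty of hybrid transformants, because you may keep only one in a hundred. Measure full-length protein, every guide individually, and target binding by ChIP-qPCR. Remember that binding only tells you the protein arrived.

Third, mix pollen from the two parents and run it alongside your test hybrid and a wild-type hybrid. How many real recombinants are in that mixture? None. Yet expect the machine to report one to four per thousand, about as many as you are looking for. Throw out probes that blur the alleles. Load 1,000 to 2,000 nuclei per 26,000-partition well, and assume that you will genotype a fifth.

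Fourth, divide recombinants by genotyped nuclei for each sample. Take the mixture's rate away from both hybrid rates, and only then divide test by control. Otherwise the shared errors flatten your effect. Give the raw ratio as well, and put the uncertainty from all three counts into your error bars.

Finally, repeat this in offspring still heterozygous across the region, including siblings with the fusion but no guides. Check your baseline in F2 plants, at two meioses each. The evidence is slim and other labs have had mixed results, so you need to see it repeat yourself.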